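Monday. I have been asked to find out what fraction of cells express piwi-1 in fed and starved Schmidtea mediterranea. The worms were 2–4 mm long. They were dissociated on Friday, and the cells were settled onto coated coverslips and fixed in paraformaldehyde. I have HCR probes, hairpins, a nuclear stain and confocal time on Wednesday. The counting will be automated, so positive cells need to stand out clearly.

HCR signal forms when probes reach a transcript and trigger fluorescent hairpins to assemble there. In an intact worm, all those reagents must cross layers of fixed tissue, and interior cells can end up too faint to segment. That is when I would use DEEP-Clear S1 after bleaching, for 30 minutes at 37°C, since it improves brightness as well as deep labeling, while proteinase K mostly helps penetration.

These samples are dissociated cells on glass. Each one is directly exposed to the solutions, with no overlying tissue, and such cells label well without S1. I see no reason to add either the soak or a digestion.

I will follow our usual coverslip protocol, with its routine permeabilization, hybridization, washes and amplification, and mount in Fluoromount-G. A no-probe coverslip will show me the background. On Wednesday I will image both groups at identical settings, segment nuclei and check a few fields by eye. For each preparation, I will divide the number of piwi-1-positive cells by the total number of nuclei.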